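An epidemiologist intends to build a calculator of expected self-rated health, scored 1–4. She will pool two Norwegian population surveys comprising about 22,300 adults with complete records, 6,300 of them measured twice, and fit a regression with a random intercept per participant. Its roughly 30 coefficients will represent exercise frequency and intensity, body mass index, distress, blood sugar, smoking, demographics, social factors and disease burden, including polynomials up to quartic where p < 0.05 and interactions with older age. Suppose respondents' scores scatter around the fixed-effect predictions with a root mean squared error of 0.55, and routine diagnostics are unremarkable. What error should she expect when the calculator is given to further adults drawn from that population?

If the calculator performed poorly despite clean diagnostics, the first suspect would be noise fitted during term selection, since training residuals cannot reveal it. The proportional increase in root mean squared error for new people is roughly the number of coefficients divided by the number of independent observations. Here that is 30/22,300, or about 0.13%. Even if selection made the effective number 100, the error would rise only to about 0.552. Quartic terms could misbehave at extreme covariate values, but such people are too rare in the same population to move the overall figure much.

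A second suspect would be an error calculated using each participant's fitted random intercept, which is unavailable for a newcomer. That could produce substantial optimism. However, the stated 0.55 is scatter around the fixed-effect predictions, so it already includes both stable differences between people and variation within them. Nothing needs to be added for the random intercept.

She should therefore expect a root mean squared error of about 0.55 points on the 1–4 scale for further adults from that population.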